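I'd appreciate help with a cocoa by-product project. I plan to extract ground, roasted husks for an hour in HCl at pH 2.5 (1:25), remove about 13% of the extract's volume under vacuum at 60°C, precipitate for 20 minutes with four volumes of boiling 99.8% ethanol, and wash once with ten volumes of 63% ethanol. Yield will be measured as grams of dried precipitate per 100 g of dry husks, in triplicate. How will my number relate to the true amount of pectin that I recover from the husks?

I'm comparing the mass of everything that stays insoluble in ethanol with the mass of pectin alone, so I need to know what else reaches the balance. Acid extraction of roasted husks also releases other polysaccharides, protein, minerals, polyphenols and brown melanoidins. Four volumes of ethanol gives roughly 80%, which brings down many of these with the pectin.

Would the wash remove them? Ten volumes of 63% ethanol should clear most free sugars and some small phenolics, but polymers and material bound within the gel will largely remain. For the number to be accurate within 10%, the solid would have to be about 90% pectin, which seems unlikely for this feedstock. As a rough estimate, impurities could make up tens of percent.

Could losses cancel that? Some short pectin fragments will escape, but they aren't part of what you recover, and dividing by dry husk mass corrects nothing in the precipitate.

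I therefore expect your number to overstate recovered pectin, possibly substantially, even with tight triplicates. Report it as crude alcohol-insoluble yield, and measure galacturonic acid, preferably chromatographically because the brown colour can interfere with colorimetry. Yield multiplied by that fraction gives a lower bound for pectin, since its neutral sugars are excluded.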